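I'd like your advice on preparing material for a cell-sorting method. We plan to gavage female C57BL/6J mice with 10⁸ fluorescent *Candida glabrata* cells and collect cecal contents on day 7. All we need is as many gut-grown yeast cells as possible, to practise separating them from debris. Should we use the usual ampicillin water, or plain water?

Clearing away an organism's neighbours increases its numbers at the price of changing its ecology. That price matters when the question concerns the neighbours or competition with them, as when an antibiotic masks a mutant's fitness defect.

For such a question, you would start with an untreated pilot. Your dose can hold at about 10³ CFU/g of cecum for three weeks without drugs, although labs disagree and some see rapid clearance, so each has to check for itself.

But you only need abundant cells, and will draw no conclusion about competition. Even successful untreated carriage might supply just a few hundred per cecum. Needing a high burden is a proper reason for antibiotics, so give ampicillin at 1 mg/mL in the drinking water and harvest as planned.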